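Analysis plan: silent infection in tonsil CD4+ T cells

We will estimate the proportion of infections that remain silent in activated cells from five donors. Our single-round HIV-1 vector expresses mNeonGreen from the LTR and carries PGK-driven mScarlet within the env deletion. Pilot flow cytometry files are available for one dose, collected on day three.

**Construct.** The pilot will not supply our estimate. Its cassette occupies the tat/rev intron, which can starve the provirus of Tat and Rev and mimic latency despite intact exons. The primary analysis will use an env-deleted version with the cassette beyond the second tat and rev coding exons. We accept losing Nef, although its influence on latency in primary cells is unsettled.

**Verification.** Findings on placement vary among laboratories and may not apply to our backbone. We will transfect both versions alongside their unmodified parent and measure spliced tat/rev relative to gag by RT-qPCR, followed by each transcript individually.

**Endpoint.** The active fraction is the double-positive count divided by the total mScarlet-positive count, and the remainder is silent. Sampling will continue to day nine, because many initially silent cells may simply be slow to express.

**Comparison.** Higher inocula reduce the silent fraction, so each donor's cells will receive a dilution series. We will fit active fraction against percent mScarlet-positive by Deming regression, since both carry error, and compare versions only where their infection levels overlap.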